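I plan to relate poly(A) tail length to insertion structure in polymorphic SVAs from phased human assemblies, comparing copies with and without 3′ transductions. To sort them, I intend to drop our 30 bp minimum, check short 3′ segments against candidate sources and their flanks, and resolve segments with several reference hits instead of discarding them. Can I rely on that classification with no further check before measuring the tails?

Yes, transductions in these data can be as short as 9 bp, and yes, longer ones can match several loci. Requiring 30 bp and a unique hit would put real carriers in your comparison group. Filter multiple hits by identity, then reject as origins those followed by poly(A) or sharing one target-site duplication (TSD) pair with an SVA.

The shortest calls do need a check. They often match a source's TSD, but SVA tails commonly carry substitutions, so some could be altered tail resembling an A-rich TSD by chance. A mistake there would change both the insertion's group and its tail length.

Pick candidate sources by similarity of the SVA alone. Compare your segments under 30 bp with the sequence just beyond those sources' tails, and beyond an equal number of unrelated SVA tails. Accept lengths down to the shortest at which source matches clearly win. If the rates are alike, hold those insertions outside both groups as unresolved. Then run your tail comparison with and without the accepted short calls.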